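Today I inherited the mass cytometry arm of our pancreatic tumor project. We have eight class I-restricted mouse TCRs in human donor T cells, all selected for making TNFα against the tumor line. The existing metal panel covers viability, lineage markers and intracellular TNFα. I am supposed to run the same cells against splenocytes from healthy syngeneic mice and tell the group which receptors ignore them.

T cells generally need less stimulation to degranulate than to produce cytokine. If splenocytes show only a little antigen, one of our receptors could be clearly CD107a-positive with TNFα scarcely above baseline. Detecting metals does nothing to change that biology. My priority is therefore a CD107a channel, with TNFα as its companion.

First, I will verify that every line carries mouse CD8α and CD8β, as the human coreceptor works poorly with mouse MHC. Each line, plus several irrelevant TCRs, gets replicate wells of medium, tumor, fresh splenocytes and cultured splenocytes. Culture might induce self-antigens, though that is unproven.

I also want a known peptide titrated down on splenocytes with its own TCR. The case for CD107a rests on sparse observations, and I need both detection limits on this instrument.

Timing matters because CD107a is quickly taken back inside. I will put metal-tagged anti-human CD107a into the wells as the cells meet, then add brefeldin A and monensin at sixty minutes. At five hours I will stain for viability, human CD8, mouse CD8, mouse TCRβ and intracellular human TNFα. Anti-mouse CD45 can replace a fluorescent tracking dye for excluding splenocytes. I will analyze living human cells that express both receptor and coreceptor.

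Each marker gets its own background, which is the higher of that line in medium and the irrelevant lines on identical targets. Anything reproducibly more than three negative-control standard deviations above it is self-reactive, including CD107a with a silent TNFα channel. I will not import our TNFα fold-change rule. Weak signals get repeated under class I blockade.

I will add unrelated syngeneic tumors to look for shared antigens, although they cannot stand in for normal cells. My report will list only double negatives with sound controls as provisionally tumor-specific. It will also say that other organs remain untested and that a spleen response does not establish toxicity.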